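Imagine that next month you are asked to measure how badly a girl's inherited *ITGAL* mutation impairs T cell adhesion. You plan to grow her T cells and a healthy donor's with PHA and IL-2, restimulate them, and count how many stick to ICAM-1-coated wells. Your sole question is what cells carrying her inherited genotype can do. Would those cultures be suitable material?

Your adhesion signal comes from the cells that populate the flask, and here those will be αL-deficient T cells, which expand perfectly well.

When would that mislead you? It would if you were asking whether she also has revertant memory cells. Such lines have no detectable surface LFA-1 even when revertants circulate, so that search requires uncultured blood cells. But you are asking about the inherited defect, and a uniformly deficient line is just the material you want.

So grow patient and donor cells side by side, and assay them on the same day after restimulation. Stain an aliquot for CD11a to document the phenotype. Add equal numbers of labeled cells to ICAM-1-coated and blocked, uncoated wells, with and without an integrin-activating stimulus. Wash them identically, divide the remaining signal by the input signal, and subtract the uncoated background. Include donor cells with an LFA-1-blocking antibody to show that binding is specific.

Those are the ordinary controls for any adhesion assay. Go ahead and use the expanded cells.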